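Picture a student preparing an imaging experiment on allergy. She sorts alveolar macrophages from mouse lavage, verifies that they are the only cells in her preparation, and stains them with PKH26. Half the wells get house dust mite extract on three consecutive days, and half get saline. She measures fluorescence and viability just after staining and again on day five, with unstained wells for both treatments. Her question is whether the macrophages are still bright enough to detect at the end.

Can she get away with measuring only the beginning and the end? In an allergic mouse, that schedule would make me uneasy. Dendritic cells in the lung can take on the dye for a short while during challenges, possibly by swallowing labeled cells, and they are easily mistaken for interstitial macrophages. There you would harvest in the middle of the challenges and give dendritic cells their own gate.

But think about what is in her wells. She has only macrophages. There are no dendritic cells to receive the dye, and there is no circulation to bring any in. Adding mite extract doesn't change that.

So she does the ordinary analysis. She gates live single cells and sets her threshold from unstained wells given the matching treatment, because activation can alter autofluorescence. She divides positive cells by all live cells, and compares that fraction and the median brightness with her starting values. If the day five cells remain well above background, she has her answer, and her two time points were enough.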